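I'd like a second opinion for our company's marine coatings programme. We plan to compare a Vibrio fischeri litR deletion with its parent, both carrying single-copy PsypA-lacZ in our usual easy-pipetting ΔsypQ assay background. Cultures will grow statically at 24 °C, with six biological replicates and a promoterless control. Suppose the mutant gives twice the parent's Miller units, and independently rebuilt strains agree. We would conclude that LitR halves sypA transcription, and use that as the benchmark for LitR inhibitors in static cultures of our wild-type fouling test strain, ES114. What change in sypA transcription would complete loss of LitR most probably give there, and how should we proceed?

A twofold difference that survives rebuilding the strains is unlikely to be noise or a secondary mutation. The single-copy reporter avoids plasmid copy effects, and the promoterless control handles background. I would believe the result in the strain you measured.

The harder step is carrying it to ES114. Deleting sypQ makes cultures easy to pipette because it disrupts production of the Syp polysaccharide, and using that background presumes the polysaccharide has no influence on its own promoter. In a static culture that is doubtful. Cells that make matrix can aggregate and form a pellicle, changing their oxygen supply, local density and exposure to quorum signals. Since LitR restrains biofilm formation, its loss could alter those conditions in ES114 in ways it cannot in your assay strain. Blocking polysaccharide assembly may also disturb the envelope and shift syp regulation. Both of your strains carry the deletion, but that only cancels its effect if it acts independently of LitR.

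Could the true effect be larger? It could, if aggregation reinforces syp expression. However, LitR is only one input to a promoter controlled mainly through SypG, and it can influence biofilm by other routes, so a stronger pellicle need not mean more sypA transcription. My best estimate is that complete loss of LitR in ES114 gives less than a doubling, quite possibly no detectable change. I am only moderately confident of that, and much surer that the twofold figure cannot be assumed.

Before adopting a benchmark, compare the litR deletion with its parent in the sypQ-intact background under your actual static test conditions. Harvest whole cultures, including pellicle, and normalise to total protein, because clumps distort optical density. Use that difference as the benchmark, and if it is negligible, score inhibitors on biofilm formation instead.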